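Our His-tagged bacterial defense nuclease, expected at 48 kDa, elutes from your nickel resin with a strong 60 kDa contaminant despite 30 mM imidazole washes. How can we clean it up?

My best bet is the E. coli chaperonin GroEL, which runs near 60 kDa and often rides along on incompletely folded protein, so more imidazole won't shift it.

With your protein bound, wash with 10 to 20 column volumes of buffer containing 5 mM ATP, 10 mM MgCl2 and 100 mM KCl. Let it sit for 15 minutes, at room temperature if tolerated, and repeat. Rinse thoroughly before eluting, since leftover ATP and magnesium could affect your nuclease assays. For the next prep, induce overnight at 16 to 18 °C with 0.1 mM IPTG to improve folding.

The other likely cause is a host protein binding nickel directly, such as GlmS at about 67 kDa. Use less resin so your protein outcompetes it, include 500 mM NaCl, and elute with a 30 to 300 mM imidazole gradient.

To distinguish them, run the ATP wash on a gel beside an empty-vector eluate. Release by ATP points to GroEL, while an equally strong band without your nuclease indicates a direct binder. Mass spectrometry will settle any doubt.

If it persists, load onto heparin at about 100 mM NaCl and elute with a gradient to 1 M. Finish with size exclusion, where intact GroEL, at roughly 800 kDa, should emerge well ahead of your nuclease.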